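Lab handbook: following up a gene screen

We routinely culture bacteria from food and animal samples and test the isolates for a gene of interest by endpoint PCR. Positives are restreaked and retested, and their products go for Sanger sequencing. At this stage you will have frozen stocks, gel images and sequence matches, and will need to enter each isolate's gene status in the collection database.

1. **Measure copies per genome before entering "carrier."** Template a thousandfold or more below carrier levels can give correctly sequenced bands, even after five restreaks.
2. **Run replicate qPCRs for the target and a single-copy chromosomal gene,** which counts genomes. Use equal DNA inputs from early purified cultures, alongside a verified carrier, a noncarrier and an extraction blank.
3. **Check melting curves and dilution series,** because side products and unequal efficiencies distort ratios. Each assay's amplification factor is E = 10^(−1/slope), from Cq against log10 template.
4. **Calculate R = E_target^ΔCq_target / E_reference^ΔCq_reference,** with each ΔCq taken as carrier minus isolate. This scales abundance to real carriage.
5. **Plot log R and find the clusters,** since cutoffs are unvalidated. Values near 1 support carriage, although plasmids can shift this. Record about 0.001 or less as trace. For intermediate values, test several colonies for mixture or loss.
6. **Repeat across about five passages,** because stable carriers hold their level.
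7. **Sequence representative and ambiguous genomes** to confirm recognizable flanks and at least roughly chromosomal depth. Search raw reads too, since assemblies can miss plasmids.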